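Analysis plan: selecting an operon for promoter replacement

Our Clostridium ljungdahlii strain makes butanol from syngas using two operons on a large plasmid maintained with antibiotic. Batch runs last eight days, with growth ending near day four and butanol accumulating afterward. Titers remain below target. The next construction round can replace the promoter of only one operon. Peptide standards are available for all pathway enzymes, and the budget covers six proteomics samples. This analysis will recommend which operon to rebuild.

The customary approach is to rebuild whichever operon is weaker in mid-exponential growth, but that reading precedes much of the production. Plasmid expression can decline despite antibiotic, so an operon that looks adequate early may be scarce later.

We will therefore base the recommendation on early stationary phase.

1. A pilot of density, pH and butanol will locate the plateau.
2. Three cultures will be sampled in early exponential growth and again on reaching the plateau, before density falls, with gas still available. If the budget shrinks, we will keep the later harvest.
3. Enzymes will be quantified in nanograms per microgram of soluble protein and summed by operon.
4. Each operon's retention will be calculated as late abundance divided by early abundance.

An operon that is low at both times will be the candidate for a new promoter. Retention clearly below one will first prompt tests for plasmid loss and deletions, and consideration of integration. Evidence linking late abundance to titer is limited and correlative, so the rebuilt strain will be judged on final butanol.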